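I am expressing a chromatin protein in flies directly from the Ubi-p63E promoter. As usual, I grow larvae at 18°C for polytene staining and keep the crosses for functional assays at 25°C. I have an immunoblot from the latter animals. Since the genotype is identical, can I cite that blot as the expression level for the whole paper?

Blot the cool-reared larvae first, because they may contain more protein. Unlike GAL4/UAS, Ubi-p63E can give higher levels at 18°C. This is known only for co-expressed MSL1 and MSL2 at 86Fb, so your protein needs its own test.

Grow your genotype at both temperatures, match sex, stage and tissue, and quantify against twofold dilutions. Divide the loading-corrected signal at 18°C by that at 25°C, using independent rearings. A ratio near one justifies quoting a single level. Also confirm your key result at a shared temperature, since extra protein can hide defects.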